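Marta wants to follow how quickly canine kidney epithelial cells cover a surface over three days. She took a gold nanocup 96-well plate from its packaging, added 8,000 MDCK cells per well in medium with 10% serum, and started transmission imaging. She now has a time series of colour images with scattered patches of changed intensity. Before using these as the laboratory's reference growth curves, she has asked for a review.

Repeat the run with attention to coating and cell number. The sensor responds only to material very near the gold, so loosely attached cells contribute little even when healthy. Serum may not provide enough adhesion, and light seeding leaves the signal sparse. A thin film of positively charged polyethyleneimine (PEI) draws cells down and helps them spread.

The starting settings come from Caco-2 on one platform, where PEI is preferable to bare gold, poly-L-lysine or collagen IV. Other laboratories report mixed results, so Marta should first compare those surfaces with MDCK cells. She should titrate PEI over 0–1,000 µg/mL, choosing the lowest concentration that saturates the signal with consistent replicates and healthy cells. Cell number needs titrating too, scaled to well area, since 20,000 may not be optimal. Unless that pilot indicates otherwise, she should proceed as follows.

1. Add 50 µL of sterile 100 µg/mL PEI to each well, including blanks, for two hours at 37°C.
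2. Wash twice with sterile water, because free PEI is toxic.
3. Equilibrate with warm medium containing any test substance, then record a cell-free baseline. Both coating and medium alter refractive index.
4. Replace this with 100 µL of matching medium containing 20,000 cells.
5. Image every 15 minutes for 72 hours.
6. Use the colour channel most responsive to sucrose standards, which may be red. In every frame, calculate corrected intensity as pixel intensity minus mean cell-free background, then track covered area and amplitude.

Caco-2 should plateau at about 72 hours, but MDCK timing may differ. She should confirm full coverage with images or crystal violet and check that coated blanks stay flat. Coverage does not prove tight junction formation. If she later tests treatments, she should include uncoated or collagen wells, since PEI might mask attachment effects or bind charged supplements. Questions about matrix-specific adhesion need a matrix coating.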